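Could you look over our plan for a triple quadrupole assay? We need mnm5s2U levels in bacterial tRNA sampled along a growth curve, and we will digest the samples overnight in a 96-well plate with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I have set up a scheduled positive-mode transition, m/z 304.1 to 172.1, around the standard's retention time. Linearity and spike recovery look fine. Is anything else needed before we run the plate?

Yes, widen the acquisition first. Your digest can turn some mnm5s2U into an unidentified product 154 Da heavier, which your transition will not capture. A free spike bypasses cleavage and cannot expose that loss.

On a pilot digest, switch off scheduling and monitor precursors 304.1, 458.1 and 610.1 throughout the gradient. The last is a resistant dinucleotide with uridine. Pay most attention to 458.1, even if 610.1 is faint, because cleaving the dinucleotide apparently produces it. Check isotope patterns, look for modified-base fragments in product-ion scans, and exclude anything found in an enzyme-only blank. Build transitions from the fragments you observe.

Divide each form's area by its own response factor, then sum. Assuming equal responses makes this semiquantitative. Test whether the sum withstands changes in enzyme dose and time, preferably also digesting a known amount of modified oligonucleotide.

The evidence is qualitative and from one laboratory in negative mode, so let your pilot decide. Negligible extra forms justify your current assay. Large ones that you cannot calibrate call for another validated digestion, lower bounds or detection only.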